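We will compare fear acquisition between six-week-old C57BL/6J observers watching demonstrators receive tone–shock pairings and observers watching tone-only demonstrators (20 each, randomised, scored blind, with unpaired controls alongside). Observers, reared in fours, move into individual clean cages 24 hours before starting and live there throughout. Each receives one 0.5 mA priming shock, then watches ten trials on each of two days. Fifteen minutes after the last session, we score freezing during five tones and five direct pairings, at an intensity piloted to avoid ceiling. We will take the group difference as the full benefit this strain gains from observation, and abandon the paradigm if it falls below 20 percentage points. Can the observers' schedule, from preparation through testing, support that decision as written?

Your priming shock could sensitise the observers, but both groups receive it, and it precedes the tone trials. Watching distressed demonstrators could leave general arousal that is still present fifteen minutes later, but your unpaired controls should separate that from learning about the tone. The short delay does limit your conclusion to immediate acquisition, which is what you are comparing. Your pilot addresses the ceiling, and twenty per group gives a standard error of about five points if the standard deviation is fifteen, so only a borderline result would be ambiguous.

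That leaves the move into individual cages. It applies to both groups, so the comparison remains fair, but it need not affect them equally. Only one group has a distressed mouse to learn from. If isolation alters attention or responsiveness to another animal's distress, it changes that group's learning without a matching change in the tone-only group, and subtraction does not remove it. Isolation stress could also raise directly conditioned freezing in the controls, narrowing the gap further.

Could so short a separation matter? Your mice are adolescents, reared in company, and by testing they will have spent two to three days alone, starting in an unfamiliar cage. Social motivation and stress responses can shift over that time. The direction is not certain, since brief isolation can also heighten social interest, but none of your controls measures it, because every observer is isolated. A true benefit of 25 points reduced to 15 would make you abandon a working paradigm.

As written, then, the schedule estimates the benefit in recently isolated adolescents, and cannot establish the strain's full benefit. I would keep the observers with their familiar cagemates throughout, separating them only for sessions and testing, and leave the other timings alone. Assign whole cages to a condition so that fear cannot pass between groups, and account for cage in the analysis. Splitting each four into pairs would give you ten cages per group. Then apply your 20-point rule to that socially housed comparison.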